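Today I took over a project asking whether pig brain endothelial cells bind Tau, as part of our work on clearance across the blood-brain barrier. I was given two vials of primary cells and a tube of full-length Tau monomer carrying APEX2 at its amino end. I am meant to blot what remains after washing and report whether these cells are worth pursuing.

A blank blot with this reagent would tell me little. Amino-terminal APEX2 can stop Tau from binding cells even with its heparin-binding repeats untouched, seemingly by hiding a binding region there. I don't know whether that extends to pig endothelium, but I could wrongly dismiss these cells.

I'll make the carboxy-terminal fusion and titrate both versions and free APEX2 at equal molarity on a spare neuroblastoma culture. After subtracting the free enzyme signal, I'll keep whichever fusion binds increasingly with dose. Only then will I thaw a vial.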